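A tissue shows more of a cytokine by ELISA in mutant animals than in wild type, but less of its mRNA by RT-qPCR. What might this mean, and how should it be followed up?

Most likely, protein and mRNA are out of step: an earlier burst of transcription has been shut down by feedback while the protein persists. I'd follow up in this order:

1. Check the normalization, using three stable reference genes and cytokine per milligram of total protein. Confirm the ELISA with dilution and spike recovery.
2. Run a time course, looking for an earlier mRNA peak.
3. Measure plasma and perfused tissue, since the protein may be made elsewhere. In situ hybridization with immunostaining will locate any local producers.
4. Compare cytokine release and disappearance in explants, since impaired secretion or receptor-mediated clearance causes accumulation, especially in receptor mutants. If the mutant lacks cells that consume the cytokine, the surplus may repress its own gene, as IL-7 seems to without T cells. This may not hold everywhere, so check whether restoring those cells or blocking the receptor raises the mRNA.
5. If those are unrevealing, test for increased translation by polysome profiling.

A bioassay will tell you whether the extra protein is active.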